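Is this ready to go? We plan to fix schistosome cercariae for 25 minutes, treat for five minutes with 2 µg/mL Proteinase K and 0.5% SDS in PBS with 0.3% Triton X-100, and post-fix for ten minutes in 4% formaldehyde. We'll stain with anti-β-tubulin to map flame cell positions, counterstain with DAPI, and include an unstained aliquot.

Autofluorescence comes to mind first, but your unstained aliquot will show any.

Digesting before staining raises another question, because preparation can remove what an assay depends on. Precipitating and unfolding proteins, for example, can hinder their import into mitochondria, probably by stripping away helpers. That kind of error requires a susceptible target, and cercarial nerves are one. Protease impairs synapsin staining and often abolishes neural tubulin labeling, probably by destroying epitopes, which is why synapsin gets 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS without enzyme.

You are mapping flame cells, though, and their cilia stay bright under exactly your conditions. This digestion is the usual way to label them selectively with anti-β-tubulin. Run it as written.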